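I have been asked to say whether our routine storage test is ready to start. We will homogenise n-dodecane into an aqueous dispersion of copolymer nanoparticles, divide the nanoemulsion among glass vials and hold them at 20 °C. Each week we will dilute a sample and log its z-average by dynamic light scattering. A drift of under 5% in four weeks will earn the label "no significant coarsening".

The handling looks ordinary enough. What bothers me is that the log keeps one number from a crowd of droplets, all measured together. A crowd can become much more varied with little change in its average, and a pass rule based on that average would never notice.

Does that matter for this emulsion? It does, because its z-average can stay nearly constant over just this period while polydispersity roughly doubles and the volume-average diameter creeps up. The discrepancy has no established cause, and I have no correction factor to apply. The danger is a false pass, and tightening the 5% limit would still tell me nothing about width.

So the plan isn't ready, since a steady z-average cannot earn that label. I will add analytical centrifugation of fresh and weekly samples to separate the droplets by size, starting at 1% v/v in 2 mm cells and stepping from 500 to 4000 rpm. The log needs columns for the volume-weighted mean, the distribution's standard deviation, any second population and the light-scattering polydispersity. I will rewrite the rule so that passing depends on the overlaid distributions, above all their widths, agreeing within the scatter between replicates.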